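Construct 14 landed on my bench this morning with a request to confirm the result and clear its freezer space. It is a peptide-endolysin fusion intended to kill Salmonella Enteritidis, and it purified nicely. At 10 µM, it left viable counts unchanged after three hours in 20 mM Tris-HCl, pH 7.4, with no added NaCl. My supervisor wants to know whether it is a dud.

The natural first move is to repeat the plating with more enzyme. But that keeps the buffer, which could itself be hiding several logs of killing, even without salt. Another buffer or slightly higher pH might expose it.

Instead, I will run Tris and HEPES side by side, both 20 mM, each at pH 7.4 and 8.0 measured at 37°C. I will count survivors at 0, 1, 3, 6 and 12 hours against each condition's own storage-buffer control. The tubes stay in the freezer unless all four time courses show nothing.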